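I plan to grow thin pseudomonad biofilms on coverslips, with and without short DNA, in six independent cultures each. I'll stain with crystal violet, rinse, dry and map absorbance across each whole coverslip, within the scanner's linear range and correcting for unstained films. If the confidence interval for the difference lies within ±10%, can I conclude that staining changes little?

**Reply.** Many would fear that a null result reflects too few cultures, but an interval that narrow answers them.

Your design resembles ones in which a treatment changes how much signal can be collected, disguising a change in how much exists. With crystal violet, ethanol can leave extra dye in DNA-treated films, which is why those assays need a further elution in 10% acetic acid.

That error requires an extraction, with part of the dye staying out of the light path. You measure the coverslip itself, so firmly and loosely bound dye are both in the beam.

Go ahead as planned. Report the difference and its interval, and conclude that any effect on staining is within about 10% under these conditions.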